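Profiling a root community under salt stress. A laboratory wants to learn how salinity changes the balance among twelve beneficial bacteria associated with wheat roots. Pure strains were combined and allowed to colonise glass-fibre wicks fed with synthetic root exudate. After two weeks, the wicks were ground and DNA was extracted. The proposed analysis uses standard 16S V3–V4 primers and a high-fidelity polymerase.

The proposed analysis is appropriate. Organelle reads become troublesome when plant tissue enters the extraction. In that setting, a reverse primer ending in a chloroplast mismatch can suppress plastid amplification, provided proofreading is prevented by a terminal phosphorothioate bond or avoided with Taq. Success varies among laboratories and should be verified on a few extracts.

Glass wicks and synthetic exudate contribute no organelle DNA, so there is nothing to discriminate against. Retain the standard primers and high-fidelity enzyme, run the customary controls, and allocate sequencing depth as for any bacterial community.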